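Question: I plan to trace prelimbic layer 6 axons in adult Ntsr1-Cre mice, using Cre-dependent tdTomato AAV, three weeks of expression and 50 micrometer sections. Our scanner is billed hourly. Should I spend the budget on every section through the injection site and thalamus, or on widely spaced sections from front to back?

Best answer: The first option lets a line's reputation in primary cortex decide where you look. In another region, the same driver can mark cells with different destinations. Your axons could end up in discarded tissue, leaving an empty thalamus that makes a good injection look bad.

Labs disagree about Ntsr1-Cre in prefrontal cortex. GN220 can label sparse layer 5a cells that densely innervate nucleus accumbens, with nothing in layer 6. A line listed as GN209 gives mainly layer 6 corticothalamic cells. Nobody has tested whether the founder is the reason, so check your own animals.

Take the spaced series, about every 300 micrometers, and image both accumbens and thalamus after immunostaining tdTomato. Confirm which line you have, and locate the cell bodies with counterstains: FoxP2 marks layer 6, while layer 5a lies between the calbindin and Ctip2 bands.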